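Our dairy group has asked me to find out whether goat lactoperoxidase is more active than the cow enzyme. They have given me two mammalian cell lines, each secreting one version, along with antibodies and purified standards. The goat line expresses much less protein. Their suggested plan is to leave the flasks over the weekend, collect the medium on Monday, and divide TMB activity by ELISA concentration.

I need to think about what happens to the enzyme before Monday. Secreted myeloperoxidase is irreversibly inactivated by hydrogen peroxide from cells and light-exposed medium, yet still registers as antigen. Losses depend on the line and are probably worst in weak expressors. If lactoperoxidase behaves likewise, the goat enzyme could look inferior just because of its flask. I cannot assume that this carries over, so I will test it.

Each line will grow with and without catalase in light-shielded complete medium, changed every 24 hours. Untransfected cells with catalase will supply the background. Starting near 0.5 µM, I will look for a common dose beyond which neither ratio rises. Protection has to begin in the incubator, although I will also add 50 nM catalase at collection.

Next I will immunocapture the enzyme and wash, so that catalase cannot compete for peroxide during TMB development, first confirming that the captured standards stay active. Antigen gets its own wells. If catalase erases a species gap, I will attribute it to exposure. A gap remaining at saturation would point toward the proteins themselves.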